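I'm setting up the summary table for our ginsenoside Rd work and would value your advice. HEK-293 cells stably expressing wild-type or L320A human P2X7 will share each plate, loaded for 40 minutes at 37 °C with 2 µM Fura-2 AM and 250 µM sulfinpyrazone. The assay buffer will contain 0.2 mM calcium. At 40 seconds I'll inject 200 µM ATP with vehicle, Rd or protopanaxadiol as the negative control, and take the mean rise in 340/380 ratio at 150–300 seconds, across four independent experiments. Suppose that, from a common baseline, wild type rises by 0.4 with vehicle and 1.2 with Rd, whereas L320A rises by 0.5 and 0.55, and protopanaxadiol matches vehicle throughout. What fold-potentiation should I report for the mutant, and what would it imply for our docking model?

Each receptor needs comparing with its own vehicle response, since the two lines may differ somewhat in expression or ATP sensitivity. For wild type, that gives 1.2 divided by 0.4, or 3.0-fold. For L320A, it gives 0.55 divided by 0.5, or 1.1-fold.

Could the mutant simply have run out of measurable signal? That would require the dye to be near saturation at a rise of about 0.5. But wild type reaches 1.2 from the same baseline, on the same plate and with the same loading, so there is plenty of range left. The mutant also responds to ATP about as well as wild type does, which argues against a badly folded or poorly trafficked receptor. Protopanaxadiol matching vehicle suggests that the Rd effect is not a general property of the ginsenoside scaffold, and an optical artefact from Rd should have appeared in both lines.

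For the table, I would calculate the fold change within each experiment and give the mean and confidence interval across the four. That will show whether the remaining 10% can be distinguished from no effect.

Report about 1.1-fold potentiation for L320A, against 3.0-fold for wild type. Potentiation is almost abolished while the ATP response is retained, which supports your docking model if it places L320 in the Rd site, with the residue contributing to binding or to coupling that binding to channel opening.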